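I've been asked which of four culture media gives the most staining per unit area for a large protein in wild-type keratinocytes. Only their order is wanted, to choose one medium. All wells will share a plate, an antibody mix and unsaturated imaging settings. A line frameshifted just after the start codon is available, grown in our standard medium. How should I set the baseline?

Variation between staining runs would be most people's concern, but everything here is stained together. I'm more struck by the prospect of taking a slightly altered system as empty, since incomplete inactivation can leave enough behind to lift a baseline. An early frameshift can preserve up to roughly a tenth of normal protein, probably through a later start codon. Subtracting that would make all four values too low.

That may well happen here, but it matters only if the answer depends on where zero lies, as a ratio or a claim of absence would. I need an order, and taking the same number from four values cannot rearrange them. I'll use the frameshift line as an ordinary blank, subtract its single mean from every well, average the replicate wells for each medium, and report the ranking.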